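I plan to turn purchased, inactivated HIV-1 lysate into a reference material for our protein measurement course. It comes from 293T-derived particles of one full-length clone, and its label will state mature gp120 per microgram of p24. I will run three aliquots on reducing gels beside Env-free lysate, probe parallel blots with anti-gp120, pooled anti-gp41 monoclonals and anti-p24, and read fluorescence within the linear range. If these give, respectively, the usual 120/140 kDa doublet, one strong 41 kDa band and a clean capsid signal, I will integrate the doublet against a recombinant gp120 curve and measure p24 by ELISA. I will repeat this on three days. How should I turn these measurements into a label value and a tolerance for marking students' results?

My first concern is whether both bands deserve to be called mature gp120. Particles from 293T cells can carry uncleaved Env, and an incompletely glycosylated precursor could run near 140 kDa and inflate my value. Would my anti-gp41 blot show precursor if it were there? A strong 41 kDa band proves only that the pool detects free gp41. Such pools can stain that band well and still miss gp160, a finding that rests on limited experimental evidence and could not be predicted from the sequence. The upper band may well be precursor, so I need an independent test.

Before assigning a value, I will digest denatured, reduced lysate to completion with PNGase F and probe with anti-gp120. Glycoforms should converge near 60 kDa, whereas precursor should leave another product near 90 kDa. Unless they converge, I will count only the lower band of the undigested doublet.

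I will divide that gp120 concentration by the ELISA p24 and label the geometric mean of the three daily ratios in ng per µg. With s as the standard deviation of the daily log ratios, students repeating one day's procedure get provisional 95% prediction limits of the log mean ±5s, converted back.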